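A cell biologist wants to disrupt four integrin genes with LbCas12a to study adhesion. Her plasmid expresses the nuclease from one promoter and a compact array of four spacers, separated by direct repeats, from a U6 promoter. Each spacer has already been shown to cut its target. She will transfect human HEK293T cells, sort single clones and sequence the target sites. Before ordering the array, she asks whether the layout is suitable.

The layout is suitable, and she should order it as drawn. Compact arrays become a concern in stable rice transformation, when every target must be biallelically edited in the first regenerated plants. There, an array can perform poorly even with its own strong promoter and a ribozyme at each end. Near-complete editing calls for a dedicated Pol II guide cassette together with hammerhead and HDV ribozymes around every crRNA. Results differ between laboratories, so even plant workers should confirm that advantage locally.

This experiment uses human cells, where compact arrays work. Cas12a processes the transcript at its direct repeats and releases the individual guides, and the ranking of plant constructs gives no reason to add ribozymes.

She should transfect the cells, sequence the four amplicons from the pool to confirm that each guide is active within the array, and then isolate clones. Clones with disruptive mutations and no remaining wild-type allele at any target are kept. Loss of the four proteins should be confirmed before the adhesion assays begin.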